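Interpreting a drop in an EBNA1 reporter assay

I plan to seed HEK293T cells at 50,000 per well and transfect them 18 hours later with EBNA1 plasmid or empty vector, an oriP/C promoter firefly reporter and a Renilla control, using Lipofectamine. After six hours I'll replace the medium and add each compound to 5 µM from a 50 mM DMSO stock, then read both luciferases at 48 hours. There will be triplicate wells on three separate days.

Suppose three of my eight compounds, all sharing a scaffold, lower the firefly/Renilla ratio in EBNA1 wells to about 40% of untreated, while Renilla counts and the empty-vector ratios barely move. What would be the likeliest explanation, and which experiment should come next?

I start with what the ratio reports: active firefly enzyme, which depends on EBNA1 being made, binding oriP and activating the promoter. Could the solvent disturb that? Diluting 50 mM to 5 µM leaves 0.01% DMSO, roughly fiftyfold below where I would expect trouble. The other five compounds also carry the same amount, so I dismiss it.

If the scaffold simply inhibited firefly luciferase, I would expect the empty-vector ratios to fall too. Provided those counts are clearly above background, their stability makes this unlikely. Steady Renilla likewise argues against toxicity or a general loss of expression.

What I cannot separate is less active EBNA1 from less EBNA1 protein. Reduced expression from its plasmid would give the same pattern, although it would have to be substantial while sparing Renilla.

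My likeliest reading is that this scaffold selectively inhibits EBNA1-dependent reporter activation, with direct binding still unproven. Next I would titrate the three hits against purified EBNA1 DNA-binding domain and an oriP site in a gel shift, including an inactive compound and an unrelated protein–DNA pair to expose nonspecific DNA binding. An EBNA1 blot from treated wells would check abundance alongside it.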